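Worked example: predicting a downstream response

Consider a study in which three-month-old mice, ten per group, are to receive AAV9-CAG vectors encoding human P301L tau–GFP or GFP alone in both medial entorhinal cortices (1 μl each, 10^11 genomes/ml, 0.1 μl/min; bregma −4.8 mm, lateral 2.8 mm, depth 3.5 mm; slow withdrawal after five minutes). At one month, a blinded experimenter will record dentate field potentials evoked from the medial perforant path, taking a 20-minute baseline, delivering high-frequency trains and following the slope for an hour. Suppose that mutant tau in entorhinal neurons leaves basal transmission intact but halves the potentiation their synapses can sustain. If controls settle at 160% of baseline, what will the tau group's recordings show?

Controls gain 60 percentage points, so halving the potentiation leaves a gain of 30. If that prediction misled me despite normal baselines and healthy GFP controls, where would the fault lie?

I would first consider vector reaching the dentate gyrus. AAV9 spreads and CAG is not specific to entorhinal neurons, so tau in granule cells could add a postsynaptic deficit that GFP alone would not reveal. But each side receives only 10^8 genomes, delivered slowly and well behind the usual dorsal dentate recording site. Some spill into the neighbouring parasubiculum is plausible, while transducing enough granule cells to alter the field response is unlikely. I would expect GFP in axons of the middle molecular layer, with few granule cell bodies labelled.

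The modest dose raises the opposite concern, because the electrode also samples untransduced fibres. If the halving applied only to expressing cells and they supplied, say, 70% of the response, I would get about 139%. Coverage therefore matters to the effect size in a real experiment. Here, though, I am given the halving as the effect on the entorhinal input, and the injection targets the source of the very pathway being recorded, so I have no measured shortfall to correct for.

On that supposition, I expect normal baseline responses in the tau group, followed by potentiation that settles at about 130% of baseline, against 160% in controls. Patchy expression would narrow that gap without changing its direction.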